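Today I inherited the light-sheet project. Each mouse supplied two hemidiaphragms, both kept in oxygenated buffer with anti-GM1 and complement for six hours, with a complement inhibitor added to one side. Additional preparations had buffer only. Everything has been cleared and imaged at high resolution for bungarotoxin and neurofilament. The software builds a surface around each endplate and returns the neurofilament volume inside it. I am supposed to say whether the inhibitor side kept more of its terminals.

What would that volume mean for a damaged terminal? If its neurofilament has snapped into pieces that stay put, the software will sum them and return nearly a healthy value. Neither pairing nor imaging in three dimensions fixes that. I need to know whether the branches still join up.

I only know of sparse evidence for this, from sections, so I will begin by viewing injured and buffer-only preparations. That will tell me whether fragments persist here and whether our optics resolve the gaps. Then I will freeze my criteria and get the volumes anonymised.

For each hemidiaphragm, I will pick at least 100 endplates without displaying neurofilament. I will grade them as normal, fragmented or absent in the raw planes, since a smoothed surface could bridge a break. Only uninterrupted branching earns a normal grade.

My outcome is 100 × normal / total graded, compared between sides within each mouse. I will list all three grades and keep volume secondary. Someone else should regrade a subset blind, and the buffer-only tissue should come out overwhelmingly normal.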